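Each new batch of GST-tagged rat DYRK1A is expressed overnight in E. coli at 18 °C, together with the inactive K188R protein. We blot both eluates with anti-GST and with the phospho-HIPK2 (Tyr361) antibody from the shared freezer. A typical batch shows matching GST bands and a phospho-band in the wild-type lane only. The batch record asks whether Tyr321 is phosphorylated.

1. Enter "tyrosine autophosphorylation, residue unassigned" for this result, because K188R loses all autophosphorylation sites together.
2. Blot identically prepared Y321F alongside both proteins, because similar epitopes and customary use do not establish specificity.
3. Reject any antibody that detects Y321F as a Tyr321 reporter. Expect the HIPK2 antibody to fail, probably by binding other phosphotyrosines.
4. If Y321F is blank, confirm with a general phosphotyrosine antibody that it still autophosphorylates, since inactivity also erases bands.
5. If doubt remains, obtain tandem mass spectra before entering "Tyr321", because fragmentation can locate the phosphate.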